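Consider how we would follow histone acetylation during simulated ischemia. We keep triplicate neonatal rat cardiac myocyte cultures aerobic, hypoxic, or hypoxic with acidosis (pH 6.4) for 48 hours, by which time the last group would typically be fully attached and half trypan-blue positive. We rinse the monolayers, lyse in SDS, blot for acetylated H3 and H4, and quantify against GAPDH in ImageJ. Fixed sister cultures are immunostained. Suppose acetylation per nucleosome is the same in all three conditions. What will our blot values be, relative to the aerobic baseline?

Let's write the readout as a fraction, with acetylated histone on top and GAPDH underneath. We have fixed acetylation per nucleosome, so the top simply counts the chromatin left on the dish. The bottom counts a soluble cytosolic enzyme. The ratio stays flat only if GAPDH per nucleus stays constant.

Now we draw the acidotic dish. Every cell is attached, but half have membranes that admit trypan blue. Cells that have ruptured lose soluble proteins into the medium, much as they lose lactate dehydrogenase, and our rinse carries those away. Their histones stay in the attached nuclei, and SDS extracts them. We therefore collect histone from nearly all the cells and GAPDH from about half, giving 1 divided by 0.5, or 2. If the dead cells retain half their GAPDH, we still get about 1.3.

Could dying cells change their acetylation as a by-product? In a real experiment they could, but we have stipulated that they haven't, and the apparent rise needs no such change.

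The denominator can also move the other way, because GAPDH is induced by hypoxia. A rough 1.5-fold induction over 48 hours would make hypoxia alone read about 0.7. The same induction in acidotic survivors would pull 2 down to about 1.3. Cancelling full leakage would take a doubling, and the acidotic group would still sit above hypoxia alone.

So we expect the aerobic value to be 1, hypoxia alone to be near or somewhat below 1, and hypoxia with acidosis to be falsely raised, roughly 1.3 to 2, for both H3 and H4. We should normalize to total H3 and H4, which would return about 1 throughout. GAPDH in the medium and a lower GAPDH-to-histone ratio than in hypoxia alone would confirm leakage, while the immunostained cultures should show roughly unchanged acetylation relative to total histone.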